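A worm microscopist would naturally assume that near-boiling water ruins fluorescent proteins. In fact, a brief immersion leaves membrane-anchored reporters generally bright and in place, while soluble ones fare badly and most of the gut's own glow disappears. Nobody knows why the glow goes.

A protein chemist might similarly expect little collagen IV signal from tissue dissolved with collagenase. Yet it stays prominent in the mass spectrometer, probably because its end domains resist the enzyme. In each case, the particular thing detected is hardier than the specimen as a whole.

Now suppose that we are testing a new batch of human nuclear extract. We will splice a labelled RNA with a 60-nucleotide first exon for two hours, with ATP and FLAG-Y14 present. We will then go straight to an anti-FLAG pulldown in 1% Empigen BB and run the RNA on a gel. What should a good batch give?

Again a destructive step precedes detection, so ask what the smallest sufficient survivor would be. The detergent takes the place of heat or enzyme, and we need only a few proteins to stay fastened to RNA. If you reason that Y14 binds indirectly and must fall off, you will predict an empty lane, and might even pass an extract that deposits nothing.

Expect a clear band of spliced mRNA. The analogies only suggest this, but here the cause is known. With ATP, eIF4A3 closes around RNA, and MAGOH–Y14 locks it. The assembly resists Empigen without crosslinking, whereas merely recruited eIF4A3 does not. Keep the detergent in every wash, compare yield with a mild-buffer half, and require spliced RNA to stand clearly above tag-only and intronless controls.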